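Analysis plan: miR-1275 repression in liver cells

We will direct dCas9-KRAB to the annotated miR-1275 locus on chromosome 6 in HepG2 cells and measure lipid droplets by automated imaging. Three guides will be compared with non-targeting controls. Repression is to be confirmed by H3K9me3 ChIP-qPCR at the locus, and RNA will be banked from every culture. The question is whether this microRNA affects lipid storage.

Rationale. A repressive mark on chromosome 6 does not show that the RNA has gone. The miR-1275 sequence also lies within a transcript from the ribosomal DNA spacer promoter, in repeats largely missing from older assemblies. Our guides will not silence those copies. Whether they yield mature miR-1275 is disputed, and labs' findings differ, so we will test the dependence in HepG2.

Candidate sources. We will query a telomere-to-telomere assembly with the mature sequence. Public PRO-cap and PRO-seq reads will be realigned without ribosomal or multimapper filtering, and assigned to a locus only where they extend beyond the shared bases. This establishes transcription alone.

Primary validation. Mature miR-1275 will be quantified in the banked RNA by reverse transcription and digital PCR. A synthetic RNA pool without the target will define background.

Decision rule. Loss of mature RNA with independent guides will support chromosome 6 as the main source, and imaging analysis will proceed. Persistence could reflect incomplete repression or another source, and will prompt a sequence-confirmed deletion and remeasurement. Unchanged droplets will be uninformative unless the RNA falls.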